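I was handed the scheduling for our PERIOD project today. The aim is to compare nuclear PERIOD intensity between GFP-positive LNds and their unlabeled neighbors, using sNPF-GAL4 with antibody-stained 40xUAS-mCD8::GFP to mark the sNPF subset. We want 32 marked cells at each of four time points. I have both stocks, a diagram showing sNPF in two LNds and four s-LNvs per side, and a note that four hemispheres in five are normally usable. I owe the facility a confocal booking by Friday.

Ordinarily I would read two cells per side off the diagram and book ten brains per time point. That assumes the driver copies the peptide's distribution, and this one copies only part of it. Even with our strong reporter and antibody, I should expect essentially no labeled LNds or s-LNvs in females, and less than half a cell of each per male hemisphere. My booking could be tenfold short, and a stronger reporter is unlikely to rescue it.

First I need counts for our exact driver, reporter and sex. The low expectation comes from slim evidence on a single line, and even the apparent male advantage is uncertain. If ours is another insertion or a knock-in, the diagram remains a hopeful scenario until I count.

So I will pilot males and females separately at ZT20. I will pick out cells using Timeless and PDF before opening the GFP channel. Mushroom body signal will tell me that the cross and staining succeeded.

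Then I can book k/(2rf) brains, with k the cells wanted, r the pilot's positives per hemisphere and f the usable fraction. Supposing r is 0.2, that is 32/(2 × 0.2 × 0.8) = 100 brains per time point, or 400 altogether instead of 40.

If r is close to zero, I will ask for another driver. All I could otherwise deliver is a ceiling on the fraction of brains with labeling: after n blank brains, the 95% limit is 1 − 0.05^(1/n), about 18% for fifteen. Either way, I will list animals, hemispheres, cells identified and cells positive.

If we add CRY-GAL80 to confirm the subset, I must first test it against a driver that dependably labels those LNds. Losing an already rare signal would tell me little.

Finally, I cannot call the dark neighbors sNPF-negative, which undermines the comparison itself. They might also express enough effector to matter in a behavioral follow-up, although I would first consider other neurons reached by both driver and repressor.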